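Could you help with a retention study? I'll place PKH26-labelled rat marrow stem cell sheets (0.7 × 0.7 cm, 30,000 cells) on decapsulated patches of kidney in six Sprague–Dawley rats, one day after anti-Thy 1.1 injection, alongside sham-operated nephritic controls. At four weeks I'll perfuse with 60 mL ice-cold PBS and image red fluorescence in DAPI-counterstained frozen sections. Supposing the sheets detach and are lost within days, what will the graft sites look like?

They should look much like the sham sites, with a healed, perhaps slightly fibrotic surface and no bright red cell layer.

Could autofluorescence imitate a retained sheet? Nephritic kidney does glow, but mainly in tubules, casts and pigment granules, usually across several channels. You have removed the capsule at the site, perfusion clears most blood, and the shams share the remaining background. None of it should resemble a continuous band of PKH26-labelled cells on the cortex.

At matched exposures, then, a lost sheet will read as lost. You may see a few red specks from shed membrane or macrophages that ingested it, but score retention only where there is a labelled, nucleated layer.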